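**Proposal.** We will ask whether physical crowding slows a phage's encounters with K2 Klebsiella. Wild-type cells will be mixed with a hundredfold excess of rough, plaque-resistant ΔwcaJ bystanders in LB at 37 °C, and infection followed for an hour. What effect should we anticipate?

**Review.** Your supposedly inert component is present in great excess, where even weak surviving activity matters. A protein tail mutated to stop it binding can still inhibit when tethered to its target, probably because its local concentration is so high.

Your bystanders may similarly make up in numbers what they lack in stickiness. Infection would slow because they remove phage, and you would blame crowding.

Even ΔwcaJ can retain large polysaccharide and, probably through it, adsorb most phage within an hour, whereas other rough mutants barely bind. Experience varies between labs, so first test two or more different mutants alone, at your highest density, at 10 and 60 minutes against cell-free controls. Examine their polysaccharide on an alcian blue gel, and choose a bystander that lacks large polymer and leaves the phage free.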